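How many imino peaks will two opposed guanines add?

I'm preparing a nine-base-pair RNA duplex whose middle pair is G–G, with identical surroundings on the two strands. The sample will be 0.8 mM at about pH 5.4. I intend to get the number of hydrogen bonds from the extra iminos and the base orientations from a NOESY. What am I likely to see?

You may well see two upfield iminos, but don't count them as two hydrogen bonds. In this kind of duplex they can come with broadened aromatic and NOESY peaks, so the H1′–H8 NOEs may look weak too. It is easy to end up drawing a doubly imino-bonded anti–anti pair that isn't there.

The likelier structure is a Hoogsteen pair flipping between syn–anti and anti–syn. On that picture, one imino comes from the bonded anti guanine, the other from the solvent-exposed syn guanine, and the flipping washes out the syn NOE.

To find out, step through several temperatures well short of melting and watch for H8 to sharpen or split. Collect a short-mixing NOESY there, and look for an H1′–H8 peak clearly stronger than those of your Watson–Crick guanines.

If the broadening won't lift, try making one mismatch residue N1-methylguanosine. A downfield C8 marks syn, and nearly unchanged remaining iminos argue that the methyl didn't simply impose it. While the peaks are broad, keep anti restraints off both guanines.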